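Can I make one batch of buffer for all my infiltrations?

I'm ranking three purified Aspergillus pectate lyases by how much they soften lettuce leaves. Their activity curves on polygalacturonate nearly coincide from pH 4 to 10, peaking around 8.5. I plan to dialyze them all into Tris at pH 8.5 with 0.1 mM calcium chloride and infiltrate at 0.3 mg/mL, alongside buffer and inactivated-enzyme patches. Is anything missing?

Yes, one batch is fine, and your plan is complete. A common buffer distorts a ranking when the enzymes prefer different pH values, leaving some near their peak and others barely working. Your curves coincide and your buffer sits at their shared peak, so separate buffers would gain you nothing.

Go ahead, using the final dialysate for the buffer patches. Check the leaves after about five hours and daily for up to seven days, noting soft tissue separately from dry, dead spots. Rank by softening beyond the controls, and state that you used pH 8.5.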